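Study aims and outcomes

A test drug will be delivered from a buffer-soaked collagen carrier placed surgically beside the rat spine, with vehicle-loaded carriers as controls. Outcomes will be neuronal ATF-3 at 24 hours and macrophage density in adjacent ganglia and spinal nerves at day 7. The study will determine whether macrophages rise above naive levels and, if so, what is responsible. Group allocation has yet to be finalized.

Macrophage density near a buffer-soaked collagen sponge at this site reflects both the operation and an additional response to the implant. The extra cells may be recruited for collagen resorption and repair, or they may be attracted by acidity in the buffer. Early ATF-3 increases comparably with and without the sponge, so it will be analyzed separately and will not be used to explain macrophage density.

A blinded observer will count ED1-positive cells per tissue area at regular section intervals, yielding one value per animal for each tissue. Three contrasts will be estimated with confidence intervals. Surgery alone minus naive will give the operation's effect, vehicle carrier minus surgery alone the implant's, and drug carrier minus vehicle carrier the drug's.

Similar elevations in the two carrier groups will not be taken as evidence of a surgical cause. A clearly positive implant contrast will be assigned to carrier and vehicle jointly. Otherwise, we will state that no implant effect was detected at day 7 with the numbers used. Allocation will accordingly include a surgery-only arm with identical exposure.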